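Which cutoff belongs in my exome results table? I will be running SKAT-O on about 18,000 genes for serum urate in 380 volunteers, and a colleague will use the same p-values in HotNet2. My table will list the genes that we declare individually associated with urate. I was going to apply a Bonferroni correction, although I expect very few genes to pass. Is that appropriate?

Yes, Bonferroni is appropriate for that table.

Strict cutoffs cause trouble when they decide which genes receive heat in HotNet2. With underpowered, simulated rare-variant exomes, they discard causal genes that rank well without being significant, and can leave fewer than the 20 genes the program needs. That is the reason for starting a network analysis from FDR < 0.5, topped up to 20 genes when necessary.

Your table, however, declares each gene individually associated. Every entry has to stand on its own evidence, and a threshold that tolerates about half the selections being false cannot support such a claim. Your colleague's use of the same p-values doesn't change that, and appearing in a subnetwork won't qualify a gene for your table.

Divide 0.05 by the number of genes actually tested. For 18,000 genes, that gives about 2.8 × 10⁻⁶. List the genes with p-values below it, and if there are none, say that no gene reached exome-wide significance. Go ahead with the correction you planned.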